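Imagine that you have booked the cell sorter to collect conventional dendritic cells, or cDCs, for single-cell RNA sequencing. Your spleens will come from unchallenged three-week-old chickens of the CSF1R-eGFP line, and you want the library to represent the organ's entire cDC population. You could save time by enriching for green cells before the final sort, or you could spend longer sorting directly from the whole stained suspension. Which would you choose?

The shortcut costs you part of the population you came for. Some splenic cDCs in these birds barely fluoresce, if at all, and nobody knows why. Enriching for green can send about a fifth of the cDCs to waste, and no later gate brings them back. That would be acceptable if you needed neither full yield nor a representative sample, but your library must be representative. So sort from the whole suspension, collect the FLT3-high XCR1-positive cluster from all live singlets, and record eGFP only to describe what you collected.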